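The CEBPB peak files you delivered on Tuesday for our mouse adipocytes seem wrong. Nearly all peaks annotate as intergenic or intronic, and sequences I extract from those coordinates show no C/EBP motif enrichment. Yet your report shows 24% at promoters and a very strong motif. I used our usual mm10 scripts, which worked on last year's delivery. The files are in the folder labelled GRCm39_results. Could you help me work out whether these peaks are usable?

The peaks are very probably fine. The folder name suggests they were called on GRCm39 (mm39), whereas your scripts use mm10 (GRCm38). Coordinates shift between these builds, so your scripts would run without errors but read the wrong locations, losing both the promoter overlap and the motif.

To confirm, check the reference named in the report or run samtools view -H on a delivered BAM. Chromosome 1 is 195,154,279 bp in GRCm39 and 195,471,971 bp in mm10.

Then rerun your scripts with a GRCm39 FASTA and matching annotation, such as GENCODE M27 or later, keeping chromosome names consistent (chr1 versus 1). As a quick test, extract 100 bp centred on each of the top 1,000 summits. You should see strong central C/EBP enrichment, and the full list should return to about 24% promoters if you use the report's promoter definition.

If you need mm10 to compare with last year's data, convert the peaks using UCSC liftOver and the mm39ToMm10 chain, which should retain nearly all of them. For a quantitative comparison, realign both datasets to one build and call peaks identically.

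If the motif is still missing on GRCm39, send us your extraction command and the first few lines of the peak file so we can check the delivery against the report.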